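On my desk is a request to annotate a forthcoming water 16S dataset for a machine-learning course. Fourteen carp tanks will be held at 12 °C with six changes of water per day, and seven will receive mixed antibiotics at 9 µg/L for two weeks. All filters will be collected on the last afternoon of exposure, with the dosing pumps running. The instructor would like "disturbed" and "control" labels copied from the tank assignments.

I would hesitate over copied labels if the set included early low-dose water, where the shift can still be unclear, or washout water, which is hard to distinguish from controls after a week. But these filters will all be taken at the end of a full two-week exposure. At this dose in cool, rapidly flushed carp tanks, that is when treatment explains about 40% of community variation, so the assignments match the water's state. I will label the seven dosed tanks "disturbed" and the other seven "control", as requested.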